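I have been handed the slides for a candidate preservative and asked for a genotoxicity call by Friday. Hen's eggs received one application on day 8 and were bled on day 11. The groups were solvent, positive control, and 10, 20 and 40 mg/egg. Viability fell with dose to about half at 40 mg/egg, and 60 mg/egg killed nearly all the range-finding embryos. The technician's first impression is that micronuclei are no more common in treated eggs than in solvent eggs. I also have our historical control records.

Dead embryos and flat counts make me ask whether toxicity kept the dose too low. That worry applies when strong toxicity appears below about 1 mg/egg, as with benzo[a]pyrene. I would then find a new dose range for a single day-9 application and still sample on day 11.

Here the embryos tolerated 40 mg/egg, forty times that threshold. This is an ordinary toxicity-limited top dose, so day 8 stands and I have no reason to order more eggs. I will evaluate the run as usual.

First, I check the design. There are three doses and both controls, and the top dose meets the 40% viability minimum. Separate analytical proof of exposure is required when a compound causes neither toxicity nor micronuclei, but this one plainly affected the embryos.

Second, I score 1,000 erythrocytes in each of six viable eggs per group, since a first impression is not a count.

Third, I convert each egg's count x to √x + √(x+1), and only then average within groups. The historical figures need to be on the same scale.

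Fourth, I check validity. The solvent mean must be no higher than its historical mean plus two standard deviations. The positive control must reach its own historical mean minus two standard deviations.

Fifth, I flag any treated mean above the historical solvent mean plus four standard deviations. I also run the one-sided umbrella Williams test and flag P < 0.05. Either is enough to warrant a closer look.

Sixth, if anything is flagged, I confirm that it exceeds the historical range and is dose-dependent or reproducible before calling it positive.

If the controls pass and nothing is flagged, Friday's report will say that the preservative is negative in this assay up to 40 mg/egg.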